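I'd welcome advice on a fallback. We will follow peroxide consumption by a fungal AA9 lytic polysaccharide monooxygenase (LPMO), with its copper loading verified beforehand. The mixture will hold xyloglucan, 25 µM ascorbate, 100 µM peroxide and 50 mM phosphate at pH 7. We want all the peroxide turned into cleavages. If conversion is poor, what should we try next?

Missing copper is the usual worry, but your loading check covers that.

I would look at the ingredient present in overwhelming excess, since sheer numbers make weak interactions count. In protein mass spectrometry, for instance, ordinary buffer ions can open up a disordered chain by screening its internal attractions. Your phosphate outnumbers ascorbate two thousand to one, and could make a capable enzyme appear unsuited to xyloglucan.

For some LPMOs, phosphate means roughly tenfold slower copper reduction and earlier inactivation by peroxide. Slow reduction limits product only when re-reduction cannot keep pace, a real possibility with so little ascorbate.

Repeat the run beside one in MOPS at pH 7, at 25, 100 and 800 µM ascorbate. Compare initial slopes, where a buffer gap that closes with more ascorbate would implicate reduction. Then assess lifetime separately: if consumption stops short and fresh enzyme restarts it, the first dose was inactivated.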